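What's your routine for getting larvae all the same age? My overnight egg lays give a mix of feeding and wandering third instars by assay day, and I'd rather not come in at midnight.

Swap the overnight lay for a short daytime one, then synchronise again at hatching. It all fits into working hours.

Keep a cage of young, well-fed adults at 25°C on apple or grape juice agar with yeast paste, giving them two days to settle. In the morning, put on a fresh plate for an hour and discard it, because females first dump older eggs they have been holding. Then collect for two to three hours, say from 11 until 2.

Hatching starts roughly 21 to 22 hours after laying. At about 10 the next morning, clear off all larvae and the yeast they hide in. At noon, move the new hatchlings to food, about 30 per vial, since crowding slows and spreads development. They are now within two hours of each other. Assay at about 96 hours after laying for feeding third instars, or around 115 to 120 for wanderers, so a Monday lay gives feeding larvae on Friday.

If egg yields are poor, keep the overnight lay and just do the clearing and two-hour hatchling collection. For slow-growing genotypes, pick animals at the moult to third instar, recognisable by their branched anterior spiracles, and time from there. Adding 0.05% bromophenol blue to the food gives a handy check, as the gut gradually clears once feeding stops.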